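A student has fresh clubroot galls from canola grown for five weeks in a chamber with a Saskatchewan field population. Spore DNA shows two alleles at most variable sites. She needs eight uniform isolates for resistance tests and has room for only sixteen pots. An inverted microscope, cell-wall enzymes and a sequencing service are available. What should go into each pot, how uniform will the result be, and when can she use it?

**What should each pot receive?** She should apply all the spores from one intact root cell, released enzymatically and washed free of loose spores. Such inoculum usually establishes, whereas lone spores mostly fail.

**Won't thousands of spores preserve the mixture?** They usually do not. The isolate is typically nearly pure, probably because one genotype dominates each cell.

**When is an isolate ready?** Exceptions occur, so she should sequence each alongside the parent at about 40×, with identical filters retaining mixed calls. It passes when mixed SNPs make up about 1% or less of called SNPs.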